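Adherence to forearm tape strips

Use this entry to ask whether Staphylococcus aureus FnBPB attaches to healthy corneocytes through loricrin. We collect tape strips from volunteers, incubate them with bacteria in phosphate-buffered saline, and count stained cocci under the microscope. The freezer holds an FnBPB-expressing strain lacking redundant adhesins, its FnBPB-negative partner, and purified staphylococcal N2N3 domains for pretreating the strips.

1. Make ClfB N2N3, which also binds loricrin, your main blocker. FnBPB promotes aggregation, so its own domain may cover loricrin while catching bacteria through their surface FnBPB. Counts can then stay level while clumps appear, even without added zinc.
2. Split each volunteer's strips among buffer, ClfB, FnBPB and nonbinding ClfA, so that donor differences cannot mimic inhibition.
3. Apply each domain at 6 µM for 40 minutes at room temperature. Wash away free protein, then add bacteria for one hour at 37 °C. Include the negative strain to establish background.
4. Count at least ten corneocytes per condition, blinded, from at least three donors. Calculate 100 × treated mean / buffer mean for each donor.
5. Record the fraction of bacteria in clumps, because totals conceal changes in how they attach.
6. Read both measurements together. Inhibition by ClfB but not ClfA supports shared ligands, although ClfB binds more than loricrin. Level counts with new clumps leave loricrin in contention. Level counts without clumps call for an activity check and titration.

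Bridging remains unproven. Test whether immobilised FnBPB domain captures only the FnBPB-positive strain.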